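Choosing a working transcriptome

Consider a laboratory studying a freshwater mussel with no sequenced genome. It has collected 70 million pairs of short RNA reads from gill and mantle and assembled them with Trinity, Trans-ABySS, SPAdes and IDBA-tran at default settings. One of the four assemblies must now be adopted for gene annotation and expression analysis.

Keeping the top scorer seems natural, but picking the score largely picks the winner. DETONATE's RSEM-EVAL follows completeness and, despite its size penalty, tolerates heavy duplication and misassembly. TransRate rewards correct, lean assemblies, even fragmented ones. Their rankings can be nearly opposite. They sometimes agree, and laboratories report mixed results, so check on your own candidates.

1. Remove contigs under 200 bases from every assembly, then compute both scores with identical reads.
2. Run BUSCO, recording single-copy, duplicated, fragmented and missing fractions separately. Total completeness conceals redundancy.
3. Measure full-length recovery by complete BUSCOs and known proteins covered almost entirely by one contig.
4. Compare redundancy between candidates using duplicated BUSCOs and TransRate's fraction of uncovered bases.
5. If the scores disagree, discard clearly fragmented or incomplete assemblies and take the least redundant of those with similar completeness.

Inspect the winner for contigs matching unrelated proteins, since lean assemblies can contain chimeras. Report both scores and the trade-off. This selection rule is practical advice whose effect on annotation and expression accuracy is untested.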